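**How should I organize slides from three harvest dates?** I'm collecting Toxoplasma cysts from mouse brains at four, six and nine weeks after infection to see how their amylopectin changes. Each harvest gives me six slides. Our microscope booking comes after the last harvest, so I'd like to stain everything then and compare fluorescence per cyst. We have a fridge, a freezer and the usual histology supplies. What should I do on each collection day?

The usual move is to fix and bank the slides in methanol at −20 °C, but that leaves cysts dimmer after periodic acid–Schiff staining. You would probably still see the shape of your time course, yet set cutoffs would score the cysts as poorer in amylopectin. The alcohol habit comes from soluble glycogen, whereas your granules behave like starch and don't dissolve in cold buffer.

At every harvest, give the slides **30 minutes in 4% paraformaldehyde made in PBS, then refrigerate them in plain PBS at 4 °C**. Stain them in one session, keeping exposure and cutoffs constant. If any have already gone into methanol, analyze those separately.

Don't assume you can compromise by using paraformaldehyde first and methanol afterward. The dimming has only been described qualitatively, and it is unclear whether fixation or storage causes it.

Your earliest slides will also wait five weeks, and their shelf life isn't established. Stain a spare from that harvest promptly and compare it with its stored siblings under identical settings, so that slide aging doesn't pass for biology.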